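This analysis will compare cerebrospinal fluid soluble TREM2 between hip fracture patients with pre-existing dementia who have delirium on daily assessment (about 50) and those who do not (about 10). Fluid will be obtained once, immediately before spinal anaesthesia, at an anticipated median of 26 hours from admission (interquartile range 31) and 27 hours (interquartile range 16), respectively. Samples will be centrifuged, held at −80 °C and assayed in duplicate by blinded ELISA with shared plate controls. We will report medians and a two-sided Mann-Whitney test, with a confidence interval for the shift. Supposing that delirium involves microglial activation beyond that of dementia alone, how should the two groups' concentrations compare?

Soluble TREM2 begins mainly as a receptor on microglia, is released by proteolytic shedding, and passes through interstitial fluid to the lumbar sac. Its concentration thus reflects expression, cleavage and clearance. Some inflammatory stimuli reduce TREM2 expression, and dementia may already raise the baseline, so extra activation need not yield a proportional increase. Nevertheless, concentrations generally rise in neuroinflammatory conditions, and nothing given establishes a ceiling. This limits the expected size of the difference more than it argues for a reversal.

The protein next accumulates or clears during the wait for surgery. A changing concentration could mask a difference if the groups were sampled at different stages, but median waits of 26 and 27 hours are nearly identical. Even a drift of 20% per day would produce under 1% across that hour. The wider spread in the delirium group adds some scatter, but is unlikely to cancel a substantial shift. Patients whose delirium begins after sampling could dilute an acute signal, so onset should be recorded.

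Centrifugation then removes cells while leaving the soluble protein, and any storage or tube losses should be similar in both groups. The larger limitation arises at the final comparison, where only about ten patients define the reference. With 50 against 10, the 95% interval for the shift will span roughly 0.7 standard deviations either side, and 80% power requires a difference of about one standard deviation. A true shift of half that size would reach significance only about three times in ten.

Under the stated supposition, the delirium group should have the higher median, probably modestly so and with considerable overlap, and waiting time should not conceal this. The test could easily be nonsignificant despite a real increase. The confidence interval should therefore carry the interpretation, and a null result would not exclude additional microglial activation.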